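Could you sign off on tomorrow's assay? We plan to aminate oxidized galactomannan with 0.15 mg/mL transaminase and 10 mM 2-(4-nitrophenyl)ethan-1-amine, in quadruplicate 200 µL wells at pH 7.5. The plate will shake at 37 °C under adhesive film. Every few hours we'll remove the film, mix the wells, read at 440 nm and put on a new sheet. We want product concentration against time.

Your readings depend on an insoluble product staying evenly in the light path all day. Solids rarely oblige. They block and scatter light according to how they clump, and they cling to surfaces, including ones you throw away.

The red material from this donor is such a solid. Stirred up, it makes an opaque suspension that is only semi-quantitative, with no dependable direction of error. Whatever sticks to each old sheet is lost too, lowering later points, so you could mistake handling losses for a reaction slowing down.

Change the handling before you run. This precipitate happens to form a transparent, measurable layer on adhesive, so collect it there deliberately. Seal tightly with optically clear PCR film, read a baseline, and shake the plate upside down at 600 rpm with the liquid against the film. For each measurement, turn it upright and average nine positions per well at 440 nm through the attached film, then invert it again. Treat 0.1–1.0 mM pyruvate standards identically, letting them react for about 24 hours, and trust the calibration only up to 1.0 mM product. Drop the resuspension step, and keep the first sheet on throughout.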